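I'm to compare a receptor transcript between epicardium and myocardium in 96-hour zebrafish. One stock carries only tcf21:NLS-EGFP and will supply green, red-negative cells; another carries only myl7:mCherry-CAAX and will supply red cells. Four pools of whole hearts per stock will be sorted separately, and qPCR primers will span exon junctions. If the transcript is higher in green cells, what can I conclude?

Genomic DNA is the usual qPCR worry, but the primers address that.

The red-negative requirement gives me pause, since absolute exclusions can erase an atypical class of true cases. Geneticists who search only essential genes for a heat-sensitive mutation can miss a gene needed solely in the heat. In larvae carrying both these reporters, some ventricular epicardium is weakly red, so this gate depletes it and probably enriches the outflow tract. There I would locate the double positives by imaging and keep the epicardial ones.

But that loss requires mCherry in the same hearts. My green fish have none, and the stocks never share a tube. I'll set ordinary gates against nonfluorescent and single-color controls and sort as planned. A consistent difference would support higher expression in tcf21-positive epicardium, averaged across the heart, than in cardiomyocytes.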